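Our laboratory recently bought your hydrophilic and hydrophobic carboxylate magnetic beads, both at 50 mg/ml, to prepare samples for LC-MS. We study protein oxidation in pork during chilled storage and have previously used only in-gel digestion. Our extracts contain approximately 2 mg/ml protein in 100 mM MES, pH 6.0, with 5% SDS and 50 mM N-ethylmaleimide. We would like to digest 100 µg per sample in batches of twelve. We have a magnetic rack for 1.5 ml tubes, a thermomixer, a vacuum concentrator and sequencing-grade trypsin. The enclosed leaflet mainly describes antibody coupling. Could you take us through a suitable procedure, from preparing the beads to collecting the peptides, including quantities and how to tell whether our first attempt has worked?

The procedure you need is SP3, in which ethanol drives protein onto the beads so that SDS and excess N-ethylmaleimide (NEM) can be washed away. Try it first on three replicates of one extract and a buffer blank.

For twelve samples, resuspend both stocks and combine 130 µl of each. Wash three times with 1 ml of water on the magnet, then resuspend in 260 µl. Never freeze the beads.

Use your extracts as they are. Although many protocols specify pH 7 or above, protein binds well from MES at pH 6.0 with SDS and NEM present, and the lower pH limits artificial thiol oxidation. Mix 50 µl of extract (100 µg) with 20 µl of beads (1 mg). Add 105 µl of absolute ethanol, giving 60%, and shake at 1,000 rpm for 10 minutes at room temperature. Clumping is normal, but avoid pipetting the clumps, which stick to tips. Leave on the magnet for two minutes and save the supernatant. Wash four times with 500 µl of 80% ethanol, removing the last drops without drying the beads.

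Add 100 µl of 50 mM ammonium bicarbonate containing 5 mM DTT and shake for 30 minutes at 56 °C. Cool, add iodoacetamide to 15 mM for 30 minutes in the dark, then quench with another 5 mM DTT. Originally free cysteines now carry NEM, while reversibly oxidised ones are carbamidomethylated. Add 2 to 4 µg of trypsin and digest overnight at 37 °C and 1,000 rpm.

Collect the liquid on the magnet, rinse the beads with 50 µl of water and combine. Centrifuge to remove stray beads, acidify the supernatant to 1% formic acid, desalt on C18 tips and dry. Redissolve in 0.1% formic acid and inject about 500 ng for nanoflow LC-MS. Search with NEM, hydrolysed NEM, carbamidomethylation and methionine oxidation as variable modifications.

A good first attempt recovers roughly half the input or more by peptide assay, with under about 25% missed cleavages and similar replicate chromatograms. If yield is low, run the dried binding supernatant on a gel beside equivalent input. Strong myosin and actin bands indicate poor binding, so check the ethanol concentration. An empty lane points to digestion, so disperse the beads by brief bath sonication before adding trypsin.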